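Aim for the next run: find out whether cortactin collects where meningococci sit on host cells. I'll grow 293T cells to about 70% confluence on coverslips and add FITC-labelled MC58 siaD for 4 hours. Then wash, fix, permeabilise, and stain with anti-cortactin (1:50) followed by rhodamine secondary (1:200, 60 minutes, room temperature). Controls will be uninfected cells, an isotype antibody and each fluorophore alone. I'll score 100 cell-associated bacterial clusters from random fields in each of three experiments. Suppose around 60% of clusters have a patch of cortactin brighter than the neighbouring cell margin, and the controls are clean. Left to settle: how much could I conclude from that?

If this result later proved wrong despite clean controls, I would first suspect that the anti-cortactin antibody had bound the bacteria themselves. Uninfected cells contain no such target, and an isotype antibody has a different specificity. However, that should outline the cocci on nearly every cluster, including those on bare glass. Patches at only 60% of clusters make it unlikely, especially with a monoclonal, and you can check stray bacteria on the same coverslips.

The other route is geometry. Cortactin is naturally patchy, and 293T cells have ruffles and thick edges, so a cluster could sit on a bright spot by chance. To explain your result, such spots would have to occupy over half the comparable margin, or bacteria would have to strongly prefer them. Some overlap will be accidental, but probably well short of 60%. Scoring same-sized, bacteria-free stretches of margin will give you that baseline, ideally in confocal sections.

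FITC will also be diluted as the bacteria divide over 4 hours, perhaps tenfold or more. You may miss dim clusters, but that changes which ones you sample without creating cortactin patches.

You could reasonably conclude that cortactin is locally enriched at about 60% of visible, cell-associated MC58 siaD clusters on 293T cells at 4 hours. That meets your aim and fits recruitment during local actin remodelling. It doesn't show that cortactin is needed for adhesion or entry, that those bacteria are internalised, or that encapsulated strains on endothelium behave likewise. Testing a role in entry would take cortactin depletion and an uptake assay.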